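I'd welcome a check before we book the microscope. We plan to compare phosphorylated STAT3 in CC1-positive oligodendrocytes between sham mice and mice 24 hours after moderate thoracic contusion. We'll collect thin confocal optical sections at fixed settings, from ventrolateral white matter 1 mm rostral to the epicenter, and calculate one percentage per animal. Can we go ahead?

Many people would worry about overlapping cells mimicking co-expression, but your optical sectioning addresses that. I paused instead over using a single identity stain after trauma. A change of state can extend a marker to additional populations, whose responses are then assigned to its usual owner. With CC1, this happens in grey matter near a day-old contusion, where neurons can become positive and make a neuronal signal look oligodendroglial.

Your timing and distance match, but your fields lie in white matter, away from those neuronal cell bodies. CC1 remains usable there after this injury, as it does in shams. So yes, book the microscope, identify the cells by CC1 as planned, and report the comparison for ventrolateral white matter oligodendrocytes.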